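An attachment that survives preparation may not survive the experiment. Cultured intestinal glands, for example, can detach in buffer lacking magnesium, probably because the proteins that grip the dish require it. With fewer glands left to measure, the hormone already released appears to be a larger share of the total.

Similarly, fly embryo tissue fastened to its surrounding membrane by laser can break loose under tension if the beam was focused too deep, presumably making a feebler joint. The investigator then studies moving tissue while believing it restrained. In both cases, the interpretation rests on an arrangement that no longer exists.

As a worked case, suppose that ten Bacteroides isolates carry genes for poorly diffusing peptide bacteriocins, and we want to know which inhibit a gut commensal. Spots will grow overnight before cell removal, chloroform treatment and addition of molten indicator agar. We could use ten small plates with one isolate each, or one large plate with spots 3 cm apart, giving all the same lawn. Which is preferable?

Both designs send liquid across an unsecured deposit, which may then be read in the wrong place. The peptide, like the glands or the fastened tissue, is presumed stationary, while the overlay supplies both new fluid and drag. Because shifted peptide can still act, the large plate risks false positives among neighbours. There is also no established equivalent of restoring magnesium or refocusing the laser, so the design must tolerate movement.

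Choose the separate plates. These peptides can clear irregular streaks and detached areas well beyond their producer, probably because the pour sweeps them over the surface. Location alone does not identify the source, and 3 cm is no guarantee. Mark each footprint, note the pouring direction, and include a producer-free plate. Examine the entire lawn, and accept repeatable inhibition without demanding a circular halo or a minimum width.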